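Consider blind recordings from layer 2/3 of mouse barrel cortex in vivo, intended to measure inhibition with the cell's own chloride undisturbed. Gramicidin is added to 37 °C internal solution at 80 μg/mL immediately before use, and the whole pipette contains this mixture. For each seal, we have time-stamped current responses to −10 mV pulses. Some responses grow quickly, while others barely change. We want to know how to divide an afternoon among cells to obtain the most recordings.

Begin with the pores. They conduct in parallel, so N pores of conductance g give a series resistance of Rs = Rpipette + 1/(Ng). Rs therefore drops steeply as the first pores form and then flattens.

At the start of a pulse, the whole voltage change falls across Rs. Thus Rs in MΩ is 10 divided by the peak current in nA. Filtering blunts that peak, so average the estimates from the measured peak and from an exponential extrapolated to pulse onset.

The timescale must come from experience. With warm, fresh, concentrated gramicidin, good patches fall from roughly a gigaohm to roughly 50 MΩ inside 10 minutes. Those still exceeding 100 MΩ reportedly stay unusable.

Waiting until minute T then adds no recordings and costs T − 10 minutes per failure. For the 30–60 minutes customary in slices, that is 20–50 minutes. The rule follows: record once Rs is steady below 100 MΩ, and start again with another pipette if it remains higher at minute 10.

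The premise about late patches has not been rigorously tested. Graph your own time courses, and if successes crowd the limit, hold a few slow cells longer. Raise T only if they become usable.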